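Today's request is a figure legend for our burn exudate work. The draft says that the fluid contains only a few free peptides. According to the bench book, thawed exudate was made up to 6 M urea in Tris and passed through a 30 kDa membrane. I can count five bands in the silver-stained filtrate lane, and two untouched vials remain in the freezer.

I cannot support that sentence yet, because urea alone recovers peptides poorly during filtration, and mass spectrometry would inherit the shortfall. I will split a vial three ways: 6 M urea alone, urea with 0.05% RapiGest, and urea with 0.1% trifluoroacetic acid. Each will stand for 30 minutes at room temperature before filtering, and I will run the filtrates side by side. If an additive brings out more bands, our extraction was limiting. For now, the legend can say only that these five bands were recovered using urea alone.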